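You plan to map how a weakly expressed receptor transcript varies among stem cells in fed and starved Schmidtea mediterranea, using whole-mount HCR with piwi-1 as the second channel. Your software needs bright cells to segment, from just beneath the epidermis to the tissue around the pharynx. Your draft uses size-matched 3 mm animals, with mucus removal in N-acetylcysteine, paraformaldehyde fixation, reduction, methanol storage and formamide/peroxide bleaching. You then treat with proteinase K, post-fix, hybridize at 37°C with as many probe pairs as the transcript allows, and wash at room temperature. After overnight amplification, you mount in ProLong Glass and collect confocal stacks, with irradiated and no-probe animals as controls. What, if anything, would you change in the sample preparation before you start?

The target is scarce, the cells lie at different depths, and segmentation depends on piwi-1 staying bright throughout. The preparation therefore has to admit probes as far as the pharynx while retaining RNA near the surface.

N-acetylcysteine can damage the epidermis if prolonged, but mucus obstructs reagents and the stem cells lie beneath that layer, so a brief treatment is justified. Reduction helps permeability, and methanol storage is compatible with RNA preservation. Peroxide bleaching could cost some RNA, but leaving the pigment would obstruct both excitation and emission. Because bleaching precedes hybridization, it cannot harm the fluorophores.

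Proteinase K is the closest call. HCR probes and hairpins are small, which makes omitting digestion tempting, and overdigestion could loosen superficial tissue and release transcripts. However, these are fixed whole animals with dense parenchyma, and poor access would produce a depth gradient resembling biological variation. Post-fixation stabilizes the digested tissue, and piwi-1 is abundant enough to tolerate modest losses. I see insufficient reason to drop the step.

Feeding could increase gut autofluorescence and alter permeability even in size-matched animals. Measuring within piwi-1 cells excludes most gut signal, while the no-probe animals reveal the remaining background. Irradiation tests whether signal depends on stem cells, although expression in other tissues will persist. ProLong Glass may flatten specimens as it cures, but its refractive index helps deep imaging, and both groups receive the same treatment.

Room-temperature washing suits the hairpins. Cool probe washes trade some stringency for retention, and with split initiators and a scarce target I would accept that trade. The remaining question is whether anything in the draft makes cells brighter once probes have reached them. My case for digestion concerned access alone, so there is still a risk of evenly labelled cells that are too faint to segment.

No argument from the listed steps identifies the remedy. It has been found experimentally in these whole mounts that a short soak in DEEP-Clear S1 before hybridization raises both cell brightness and labelling at depth, while proteinase K chiefly helps the latter. This solution of THEED, urea and Triton X-100 is meant for depigmentation, yet it benefits animals that are already white, and it makes digestion redundant. Its mechanism is uncertain, and it has not been tried on a wide range of targets.

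I would add S1 for 30 minutes at 37°C straight after bleaching, rinse in SSCT and omit the digestion, leaving hybridization, washing and mounting unchanged. My one check is to stain a few fed and starved animals both ways and inspect individual deep planes, since projections can hide a dim interior. I am fairly confident that S1 will give more segmentable cells around the pharynx.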